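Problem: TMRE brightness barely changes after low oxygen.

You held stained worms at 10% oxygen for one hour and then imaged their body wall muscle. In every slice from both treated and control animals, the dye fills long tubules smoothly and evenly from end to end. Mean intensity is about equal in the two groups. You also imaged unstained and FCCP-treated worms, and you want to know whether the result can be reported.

It can, provided the ordinary controls hold. An unchanged mean deserves suspicion after long, severe hypoxia, when mitochondria develop protein aggregates that TMRE stains as bright puncta. Their light can offset dimming elsewhere, so they have to be excluded and counted separately. Your tubules, however, are evenly stained in every slice. There are no puncta to raise the mean, and the standard analysis applies.

1. Confirm that both groups had the same dye loading and microscope settings, and that no mitochondrial pixels are saturated. Clipping can make different intensities look alike.
2. Measure background in the unstained worms and subtract that constant from every image.
3. Choose individual in-focus slices. A maximum projection keeps only the brightest value at each position and distorts intensity.
4. Outline the muscle mitochondria generously, using a marker that does not depend on potential if you have one. Check the overlays to see that faint tubules are included.
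5. Calculate the mean over the full mitochondrial mask, giving one value per worm.
6. Divide each value by the average for controls imaged that day, and estimate the group difference with a confidence interval.
7. Process the FCCP animals in the same way. Their signal should fall close to background. If it does not, check the FCCP treatment and dye loading before interpreting anything else.

If these checks pass and the groups remain similar, report that this exposure caused no detectable change in membrane potential as measured by TMRE. Give the interval so that readers can see how large a change could have been missed. There is no reason to add a spot filter, which here could only discard valid mitochondrial pixels.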